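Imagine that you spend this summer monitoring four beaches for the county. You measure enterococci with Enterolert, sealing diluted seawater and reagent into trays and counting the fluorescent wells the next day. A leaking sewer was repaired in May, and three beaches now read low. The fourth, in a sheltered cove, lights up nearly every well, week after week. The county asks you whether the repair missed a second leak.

Most people would look up the most probable number and start digging. The flaw is that fluorescence shows enzyme activity, and some marine bacteria besides enterococci can supply it. If they live in that cove, they can fill your trays all summer, while the next beach gives perfectly true positives. Repeating the measurement repeats the error, and a clean blank tells you nothing about what grew.

So, before you autoclave anything, pick positive wells at random from every tray, both large and small. Subculture them with appropriate containment and identify the growth, for example by *Enterococcus*-specific PCR. How many? When all n confirm, you have 95% confidence that the true fraction is at least 0.05^(1/n). Ten wells buy you about three quarters.

If they all pass, report your estimate and the number checked. If any fail, test the others and return to the table with confirmed counts, or call the tray unquantifiable. Don't multiply by the pass rate, because the table is nonlinear and a full tray gives only a minimum.

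The cove may really be polluted. Label the old readings presumptive, resample, and let confirmed results judge the repair.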